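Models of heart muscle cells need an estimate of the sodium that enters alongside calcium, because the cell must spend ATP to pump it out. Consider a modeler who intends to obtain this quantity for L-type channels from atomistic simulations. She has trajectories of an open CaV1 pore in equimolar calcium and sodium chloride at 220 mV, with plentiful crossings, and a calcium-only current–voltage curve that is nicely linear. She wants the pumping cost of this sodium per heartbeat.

The ratio of calcium to sodium crossings in a simulation depends on the voltage driving them. Calcium excludes sodium by occupying the filter, and a preference of tens to one near 100 mV can be gone by 200 mV. Since sodium entry equals calcium entry divided by this ratio, the existing runs could inflate the pumping cost more than tenfold. The linear curve offers no protection, because it involves no competing sodium. The ratio must be obtained again.

1. Prepare the model by scaling ions and charged side chains, removing overlapping NBFIX corrections, and refitting calcium to a Ca–water oxygen distance of 0.242 nm. Tune the scaling factor f against experimental conductance near 100 mV, starting from 0.87 for CHARMM36m, and validate on unfitted cations or mutants.

2. Calculate the effective voltage V = fELz from the input field E and box height Lz.

3. **Run the mixture at about 100 mV or less**, as near the relevant driving conditions as sampling permits. Expect only a few calcium crossings per microsecond, and plan tens of microseconds across replicates. Never pool these with the 220 mV runs.

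4. Verify the block by comparing filter occupancy and sodium conductance with and without calcium at each voltage. Conductance is Nq/(tV), for N crossings of unscaled charge q in time t.

5. Calculate R = N(Ca)/N(Na) with a 95% counting interval, which may span tenfold.

6. Cross-check with free-energy barriers that include the incoming third ion. Do not substitute exp(ΔΔG‡/RT) for R, since it omits the field and alternative pathways.

7. Divide calcium entry per beat by R, then by three sodium ions per ATP, carrying both interval limits through.

The result remains provisional. Extracellular fluid contains far more sodium than calcium, so an equimolar ratio needs checking at realistic concentrations. Evidence on voltage dependence is also sparse, and any further gain in selectivity below 100 mV should be tested by simulation before the cell model relies on it.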